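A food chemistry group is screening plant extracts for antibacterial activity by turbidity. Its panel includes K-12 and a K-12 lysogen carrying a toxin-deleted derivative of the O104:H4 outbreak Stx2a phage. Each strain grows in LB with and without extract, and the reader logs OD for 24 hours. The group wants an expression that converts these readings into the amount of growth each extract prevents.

Turbidity rises as cells grow and falls as they burst. For biomass X, growth rate μ and lysis rate k, we can write dX/dt = (μ − k)X. Treating final OD as total growth assumes that k stays negligible.

1. Consider the untreated culture. While k is small, lysogen and parent rise together. If k increases as μ approaches zero, the lysogen peaks and declines. Outbreak-type lysogens can do this in plain LB, apparently through induction, and finish near 10-30% of the parent's OD. Scored against the parent, an inert extract could thus appear 70-90% inhibitory.

2. Separate gain from loss. Define L = 1 − final/peak, so that final = peak × (1 − L). One endpoint cannot determine both factors. Report doubling time, peak, final OD and L from the whole curve.

3. Derive an independent sign of induction. Ideal PCR doubles its template each cycle, so starting copies are proportional to 2^(−Ct). The phage-to-chromosome ratio is then proportional to 2^(−ΔCt), where ΔCt = Ct(phage) − Ct(reference). Dividing the final ratio by the exponential starter's cancels the constant and gives 2^(−ΔΔCt). Sample whole culture so that released phage is counted.

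4. Combine the measures in every medium and treatment. A large L with a large copy increase supports induction. Defects that do not track copy increases suggest a separate growth cost. Check death by viable counts and prophage retention by colony PCR.

5. Calculate growth-rate inhibition as 1 − μ(treated)/μ(untreated), using the same strain's exponential phase, and report later loss separately.

The expected depth is empirical and rests on few strains. Toxin-deleted derivatives probably behave alike if their induction and lysis genes remain, but confirm this with an untreated pilot curve and titer. It cannot be assumed for all Stx2a phages, because 933W lysogens may release none detectably when uninduced.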